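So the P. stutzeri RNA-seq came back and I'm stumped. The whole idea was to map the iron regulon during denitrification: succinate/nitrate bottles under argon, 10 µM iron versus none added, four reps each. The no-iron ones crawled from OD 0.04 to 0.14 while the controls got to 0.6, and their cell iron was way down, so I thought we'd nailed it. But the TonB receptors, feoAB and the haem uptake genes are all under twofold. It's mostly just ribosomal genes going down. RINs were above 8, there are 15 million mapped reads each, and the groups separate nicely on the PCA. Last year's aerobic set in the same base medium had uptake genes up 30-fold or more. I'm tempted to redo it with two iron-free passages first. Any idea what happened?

My best bet is that the no-iron cells were too deprived to respond. In P. aeruginosa on nitrate, omitting iron can nearly stop growth yet barely induce starvation genes, probably because denitrification needs so much iron. So poor growth and low cell iron don't prove a response. This may not hold in every lab or in P. stutzeri, so check it. Hold off on the extra passages, since cultures managing under two doublings may simply stop growing.

First, compare the uptake genes with last year's samples, using expression relative to several stable housekeeping genes:

- If both groups are low, stalling fits. Nitrite may also have built up as haem enzymes failed, in which case use less nitrate. Anoxia also favours ferrous iron, which can keep Fur repressing despite low total iron.
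- If both groups are high, the controls may have run short of available iron by OD 0.6. Ferric iron precipitates in phosphate media, so try 50 µM fresh, anoxic ferrous sulfate and harvest earlier.
- If they stay high with extra iron, suspect nitric oxide, which can inactivate Fur. Look for nitrite accumulation and high flavohaemoglobin expression, and feed nitrate in 2 to 5 mM portions.

Before sequencing again, run a pilot with 0, 0.5, 2, 10 and 50 µM iron from a washed, anaerobically grown inoculum. That series may stay flat, so also try 0, 10 and 20 µM calprotectin in complete medium with 5 µM ferrous iron and 1 mM calcium. This protein binds ferrous iron but seems to leave cells enough to grow and respond. It also binds zinc and manganese, so monitor their uptake genes.

Measure nitrite with the Griess assay, and run qPCR on the PrrF small RNA, feoA and two TonB receptors, including last year's RNA if you have any. Choose the pair with the clearest induction where the limited culture still grows at half the control rate or better. Harvest both in exponential phase at the same OD, because your ribosomal signal and PCA probably mostly reflect growth rate. Draw samples straight into RNA stabiliser so air exposure can't blur the difference.

If no pair separates, split an iron-replete culture, give half about 200 µM anoxic dipyridyl, and sample at 15 and 30 minutes, with an iron add-back control. That should catch the response before growth diverges much.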